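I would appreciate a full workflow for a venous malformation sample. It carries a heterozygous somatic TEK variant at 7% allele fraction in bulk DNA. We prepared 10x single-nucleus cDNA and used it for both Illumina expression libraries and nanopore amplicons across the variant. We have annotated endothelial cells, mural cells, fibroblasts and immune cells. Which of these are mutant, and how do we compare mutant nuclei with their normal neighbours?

What matters most is to identify carriers from molecules that both platforms saw. Accepting any good consensus with a valid barcode can greatly inflate mutant calls. Chimeras and barcode or UMI errors may be responsible, although that is untested.

1. From the Illumina alignments, extract every barcode and UMI pair assigned to TEK in nuclei passing quality control.

2. Make two collections of nanopore reads covering the variant. The permissive one requires a matching barcode. The strict one requires an extracted pair, and so loses real molecules that Illumina missed.

3. Process each separately. Collapse reads by UMI, weighting by base quality, then combine UMIs per nucleus, preferably with a Bayesian genotyper. Most nuclei may go uncalled.

4. Calculate the expected mutant fraction as 2 × VAF × mean(1 − 0.5^n), where VAF is the bulk allele fraction and n is each genotyped nucleus's molecule count. This gives 7% to 14%. TEK expression favours endothelium, which can raise your figure, so consider capture before blaming a severalfold excess on artifacts.

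5. Inspect lineages you expect to be negative. If there is a large unexplained excess, or calls in independently verified negative cells, tighten read and UMI support and repeat. Where a lineage is only assumed negative, check surviving strict calls against DNA before deleting them. The same caution applies to microglia in cortical dysplasia, whose status is disputed.

6. Name carrier types from strict calls alone. Types that barely express TEK remain unresolved and need DNA genotyping.

7. Within carrier types, compare mutant and reference-only nuclei using permissive calls for power, and verify effect directions with strict calls. The reference-only group hides mutants, because n molecules miss a balanced mutant allele with probability 0.5^n.

The strict set's error rate is unknown, and it may look cleaner partly because it has fewer calls. Confirm key findings by joint DNA and RNA profiling if you can.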